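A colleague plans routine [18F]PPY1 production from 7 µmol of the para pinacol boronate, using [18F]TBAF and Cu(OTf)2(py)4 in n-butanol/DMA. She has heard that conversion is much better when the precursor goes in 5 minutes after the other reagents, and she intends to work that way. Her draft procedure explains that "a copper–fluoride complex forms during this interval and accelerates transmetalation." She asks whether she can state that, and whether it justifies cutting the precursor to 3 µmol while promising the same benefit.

The order of addition is right. For this boronate at 7 µmol, stirring copper and fluoride together first gives roughly twice the conversion, and it outperforms 12 µmol added without the wait. She can say that without qualification.

She cannot present the complex as the established cause. It is a plausible idea, but five more minutes of stirring could also just dissolve more of the dried fluoride. Either would enlarge the product spot on a radio-TLC plate, so good conversion cannot distinguish them. A suitable sentence would be: "Pre-stirring approximately doubles conversion at this loading, possibly through formation of a copper–fluoride complex or better dissolution of the fluoride."

Nor can that explanation support a promise at 3 µmol. The benefit is established from 7 to 12 µmol, falling to about 1.5-fold at the top of that range. Its size below 7 µmol is unsettled, and a lower loading would need its own duplicates, with and without the stir, matched for fluoride batch, stocks, volumes and heating.

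The production procedure should read as follows.

1. Make up 7 µmol (3 mg) of boronate in 300 µL DMA, and keep it apart from the equimolar Cu(OTf)2(py)4 (4.9 mg) in 100 µL DMA.
2. Dry the fluoride with 0.75 µmol tetrabutylammonium bicarbonate, then take it up in 200 µL n-butanol.
3. Stir this with the copper solution alone for a timed 5 minutes at room temperature.
4. Transfer in the boronate and stir at 110 °C for 10 minutes.
5. Let the mixture cool and quench it with 1 mL water.

She can expect conversion of about 80% and an isolated yield of about half after decay correction, whichever explanation is correct. The plan should go ahead at 7 µmol, with the mechanism worded as a possibility and the 3 µmol promise removed.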